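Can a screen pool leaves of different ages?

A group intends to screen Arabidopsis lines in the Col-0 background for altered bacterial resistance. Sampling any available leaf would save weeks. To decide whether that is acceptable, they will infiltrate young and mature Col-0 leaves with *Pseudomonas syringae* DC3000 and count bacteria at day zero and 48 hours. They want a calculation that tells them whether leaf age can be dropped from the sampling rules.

A final log count equals the starting log count plus net growth. With equal delivery, subtraction removes the starting term:

G = mean log₁₀ CFU/cm² in young leaves − mean in mature leaves.

Growth depends on the strain as well as the leaf, so G belongs to one strain. In Col-0, it can be near zero for wild-type DC3000 yet positive for a coronatine-deficient (cor−) mutant. Pooling on wild-type evidence could therefore mix leaves of unequal resistance, letting uneven sampling pass for a genotype effect.

Two values of G are needed. Labs get differing results, so measure both locally. Infiltrate each strain separately at OD600 0.0002 in 10 mM MgCl₂, taking both ages from the same plants, and verify equal starting counts. Then calculate:

D = G(cor−) − G(wild type).

This is the age × strain interaction. A clearly positive D shows that wild type understates the gap, without revealing why.

Put confidence intervals on all three estimates, and repeat if they are too wide. If either strain shows a clear gap, fix leaf age throughout the screen.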